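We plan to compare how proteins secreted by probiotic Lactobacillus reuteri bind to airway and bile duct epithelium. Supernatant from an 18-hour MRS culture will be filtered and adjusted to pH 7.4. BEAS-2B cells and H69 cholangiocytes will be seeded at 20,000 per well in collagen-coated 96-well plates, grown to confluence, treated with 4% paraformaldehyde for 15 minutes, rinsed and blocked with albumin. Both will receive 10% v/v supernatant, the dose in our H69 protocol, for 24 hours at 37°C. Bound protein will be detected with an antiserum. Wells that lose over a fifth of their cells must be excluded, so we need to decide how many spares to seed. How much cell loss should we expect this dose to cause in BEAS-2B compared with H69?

What matters most is that your cells will already be fixed when they meet the supernatant. Living BEAS-2B and H69 cells might tolerate MRS components, lactate or other bacterial metabolites differently, so a dose established in H69 would not automatically transfer. After 15 minutes in 4% paraformaldehyde, however, both are dead and crosslinked. Any loss would have to be physical detachment.

Acid damage is an unlikely cause because you neutralize the supernatant, and filtration removes the bacteria that could otherwise keep growing and acidifying it. Secreted proteases could conceivably loosen the cells during 24 hours at 37°C, but they are diluted, and fixation crosslinks the cells and their collagen attachments, making substantial release unlikely.

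The lines could still differ in how firmly they adhere, so H69 staying attached does not prove that BEAS-2B will. However, both are confluent, on the same coating and fixed in the same way. Occasional peeling or scraping would more probably come from rinsing and pipetting, and would affect wells without supernatant too.

Expect essentially no cell loss caused by the 10% dose in either line, and no meaningful excess in BEAS-2B. I am confident that toxicity is irrelevant here and fairly confident that wells losing over a fifth of their cells will be rare, although the exact rate depends on your washing. Keep the dose and seed only your usual allowance of handling spares, the same number for both lines.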